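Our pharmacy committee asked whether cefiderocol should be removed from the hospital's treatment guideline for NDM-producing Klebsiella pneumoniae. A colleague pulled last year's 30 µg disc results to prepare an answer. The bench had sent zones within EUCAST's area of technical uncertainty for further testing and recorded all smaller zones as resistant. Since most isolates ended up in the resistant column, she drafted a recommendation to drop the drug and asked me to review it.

The usual approach is to resolve the uncertain zones and trust the smaller ones, but in these organisms even zones below the area of technical uncertainty can be falsely resistant. More than half of those isolates may be susceptible, so the draft could remove a useful drug.

The recommendation should wait. Retrieve every isolate with a resistant or unresolved disc result and test it by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Iron matters because the drug enters through bacterial iron uptake systems. Count a minimum inhibitory concentration (MIC) of 2 mg/L or less as susceptible, subject to the current breakpoint table.

Then add the clearly disc-susceptible isolates to those susceptible by MIC, divide by all isolates tested, and give the committee that rate with the method stated. Until then, the existing figure is a provisional lower estimate.

Evidence on the size of the error is limited, so no correction factor can replace retesting. Some resistance will probably be real, and a reference laboratory should check several isolates on which the methods disagree.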